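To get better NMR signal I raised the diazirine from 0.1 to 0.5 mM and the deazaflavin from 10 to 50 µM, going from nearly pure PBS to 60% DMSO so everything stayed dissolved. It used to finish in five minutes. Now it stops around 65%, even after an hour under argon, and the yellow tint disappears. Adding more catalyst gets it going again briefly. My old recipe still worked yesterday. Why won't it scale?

My best bet is that the DMSO is killing your catalyst. Illuminated deazaflavin oxidises DMSO to dimethyl sulfone and decomposes faster as a result. Loss of colour and a brief restart with fresh catalyst both point to catalyst consumption, and your loading is still 10 mol%.

The next possibility is concentration itself. With five times more of everything, the catalyst meets more photoproducts, including the oxidisable alcohol, and less water is available to trap the carbene. Keep the argon, because oxygen competes with the diazirine for the catalyst's triplet state and forms singlet oxygen, which can also degrade the catalyst.

To separate solvent from concentration, run your old concentrations in 60% DMSO beside the old recipe, with the same vial, volume and atmosphere. A stall there implicates the solvent, while full conversion points to concentration. You can also irradiate catalyst alone in each solvent for five minutes and compare the absorbance near 400 nm. In the stalled reaction, look for a dimethyl sulfone singlet near 3.1 ppm by proton NMR, against a dark control. Shake a bleached sample with air too. Returning colour indicates reduction, although reduced deazaflavins reoxidise slowly, so no change is inconclusive.

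For your next attempt, I'd go back to PBS with only the DMSO from your stocks and get the signal afterwards. About 2% DMSO is fine, but the upper limit is uncertain. Assuming you're following fluorine, a trifluoromethyl group at 0.1 mM is measurable with extra scans, especially on a fluorine-capable cryoprobe. Alternatively, pool five reactions, extract and make up one NMR sample. Extract straight into a little CDCl3 if your compounds are volatile, and check recovery of both diazirine and product.

If you need 0.5 mM, keep the catalyst at 10 to 20 µM and find the least cosolvent that gives a clear solution. Try 10 to 30% acetonitrile, which is much harder to oxidise, checking it at your old concentrations first. Failing that, add catalyst in small portions every few minutes, and stop irradiating once the colour has gone.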